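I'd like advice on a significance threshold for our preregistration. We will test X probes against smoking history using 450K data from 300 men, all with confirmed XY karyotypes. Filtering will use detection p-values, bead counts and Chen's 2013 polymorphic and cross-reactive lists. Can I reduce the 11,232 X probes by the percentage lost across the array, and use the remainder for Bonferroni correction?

The usual worry on X is mixing samples with one and two copies, but your all-XY cohort removes it. What concerns me is letting an average stand for a particular subset. Exclusions depend on what the compilers' sources included as well as on what is faulty, so a subset missing from those sources loses nothing, however high the average.

Chen's polymorphic list is such a case. Scaling predicts over a thousand X removals, yet it lists no X or Y probes, probably a consequence of its underlying variant release. You would subtract probes that are still being tested, pushing the threshold towards leniency, and your registration would promise a polymorphism screen that X never received.

Get the denominator from actual probe identifiers. Break each list down by chromosome against the manifest, including the cross-reactive one, which does cover X and Y and can stay. Swap the polymorphic list for a recent annotation with X entries, where a minor allele frequency cutoff of 1% should flag some 150–180. Because filters overlap, count each excluded probe once, and register the threshold as 0.05 divided by the X probes surviving all of them.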